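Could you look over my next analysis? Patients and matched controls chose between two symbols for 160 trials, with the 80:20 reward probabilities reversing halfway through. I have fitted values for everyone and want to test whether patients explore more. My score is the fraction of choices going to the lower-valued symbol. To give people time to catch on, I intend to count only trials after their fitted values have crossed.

After the crossing, the lower-valued symbol is the old favourite. Habit can keep drawing people to it for dozens of trials, so more habitual patients would score higher without exploring more. I would do this instead.

1. Identify each person's favourite before reversal. Using pre-choice values, calculate how often they later choose it when it is valued lower, and likewise for the other symbol. Report both denominators. The second rate opposes habit, but is sparse and may reflect fast relearning.

2. Compare lower-value choices once initial learning has levelled off. General randomness should show here too. An excess only towards the old favourite after reversal suggests habit or slow relearning.

3. Give each symbol a trace, initially zero: H ← H + η(c − H), where c is 1 when chosen and otherwise 0. Fit all trials with P(old) = logistic(βΔQ + κΔH), using old-minus-new differences and a free η. Cross-validate hierarchical models in which patients differ in β (lower means more random), κ (higher means more habitual) or learning rates.

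4. These steps are not a proven fix, so run them on simulated groups differing only in habit, then only in randomness. If they fail to separate the two, write "lower-value choice rate" and offer both explanations.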